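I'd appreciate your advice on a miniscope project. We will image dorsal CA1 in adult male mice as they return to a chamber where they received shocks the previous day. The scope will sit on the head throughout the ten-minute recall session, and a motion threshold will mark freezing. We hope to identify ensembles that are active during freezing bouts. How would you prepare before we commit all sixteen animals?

Your ensemble labels depend on separating freezing from rest. Wireless transmitters can leave even adult males propping the hardware against floor or wall, nose down or head cocked, making the two indistinguishable. If load drives that, a miniscope could do likewise.

Take side-view videos of four implanted, unconditioned mice in the chamber, ten minutes with the scope and ten without, balancing the order. Should propping or extra stillness appear, test whether a lighter scope or counterbalanced tether removes it. If ambiguity survives, give up bout labels and measure freezing in a separate, scope-free cohort.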